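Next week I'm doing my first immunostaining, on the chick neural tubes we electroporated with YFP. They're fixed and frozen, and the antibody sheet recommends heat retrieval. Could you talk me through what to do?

Plan to add an anti-GFP antibody alongside your primary, so you can still find the electroporated cells if heat retrieval dims the YFP. Most GFP antibodies recognise YFP. Choose one that works after retrieval and comes from a different species than your other primary, then detect it with a 488 secondary. Use 555 or 647 for your target, because YFP can survive heating and would look like staining in the 488 channel.

Cut 12 to 14 micron transverse sections onto charged slides and dry them for an hour so they stick. Wash in PBS to remove the OCT, or use PBS at 37°C for gelatin. Check and photograph the YFP now, so you can pick well-electroporated sections. Start with a few slides and keep the rest frozen.

Use the retrieval buffer on the sheet, or 10 mM sodium citrate at pH 6 if none is given. Heat at about 95°C for 10 minutes, avoiding a rolling boil, which lifts sections. Cool in the buffer for 20 to 30 minutes and rinse in PBS.

Circle the sections with a hydrophobic pen and keep them wet throughout. Block for an hour in PBS with 0.1% Triton and 5% serum from the secondaries' host species. Apply both primaries in this solution at the recommended dilutions, overnight at 4°C in a box lined with damp tissue. Next day, wash three times for five minutes, then add cross-adsorbed secondaries at 1:500 with DAPI for an hour at room temperature in the dark. Wash again and mount in antifade.

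Include one heated slide without primaries to show background and how much YFP survives, which varies between preparations. Also include one without retrieval. Many antibodies work on frozen sections without heat, and if yours does, you can skip it in future. If staining is weak, try 20 minutes of heating, and if sections lift, try 70°C for 30 minutes.

When imaging, capture both halves of the neural tube together, since the unelectroporated side is your built-in control.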